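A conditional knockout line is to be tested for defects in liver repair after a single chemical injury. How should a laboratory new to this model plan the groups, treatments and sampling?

I would use a single dose of CCl4 and compare knockouts with Cre-negative floxed littermates, first establishing that both sustain the same injury. A knockout that changes CYP2E1, which activates CCl4, can change the damage and mimic a repair phenotype.

- Confirm deletion and stain for CYP2E1 in untreated livers, then pilot the dose in about three mice per genotype, comparing ALT and necrosis. Staining alone cannot predict injury: a narrowed CYP2E1 zone may only reduce damage, but mice lacking endothelial Wls can escape detectable injury despite some positive cells.
- Use mice aged 8 to 12 weeks, with five or six per genotype and time point, adjusted for pilot variability. Analyze sexes separately and include oil controls for both genotypes.
- Inject 0.5 to 1 mL/kg CCl4 intraperitoneally as a 10% solution in corn oil, freshly made in glass in a fume hood. Dose at a consistent hour, and monitor weight against approved humane endpoints.
- Sample at 24 hours for injury, 48 and 72 hours for proliferation, and day 7 for resolution. An early bleed from later groups documents each animal's injury.
- Collect serum for ALT, record liver and body weights, fix the same lobe in formalin and freeze the remainder. Score necrotic area and Ki67-positive hepatocytes blind.

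With an inducible Cre, give both genotypes tamoxifen and allow at least two weeks of washout. If deletion disturbs zonation or the initial injury differs, induce deletion after CCl4 instead and recheck that injury matches, or use two-thirds partial hepatectomy, which needs no metabolic activation. Similar early damage followed by lingering necrosis or reduced proliferation is good evidence of a repair defect.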